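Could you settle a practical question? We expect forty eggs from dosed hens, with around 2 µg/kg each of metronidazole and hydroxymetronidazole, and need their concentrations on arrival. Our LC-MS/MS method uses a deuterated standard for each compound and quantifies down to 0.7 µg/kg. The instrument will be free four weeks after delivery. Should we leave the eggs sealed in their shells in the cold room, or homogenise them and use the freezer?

Most people would worry about egg lipids suppressing the signal, but your matched deuterated standards should compensate for that either way.

I'd look instead at the four weeks between the moment you care about and the measurement. Biological material stays chemically active unless something arrests it, and what you meant to measure can slip away. Microscopists see this when they stain thawed, unfixed brain in a warm bath: the tissue digests itself, and they find few neurons where there were many.

Your residues are similarly exposed, although the reason for their loss is unknown. You would underestimate them, and might call some eggs negative. The internal standards join the sample too late to reveal this.

Use the freezer. A month at 4 °C takes away some 60% of metronidazole and 75% of hydroxymetronidazole. The evidence is thin and rates may differ in the shell, but you should plan on only about 0.8 and 0.5 µg/kg remaining, one barely quantifiable and the other below your limit. At −20 °C both are stable for a month. Homogenise each egg on delivery day, freeze it in single-use aliquots straight away, and thaw only when you are ready to extract.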